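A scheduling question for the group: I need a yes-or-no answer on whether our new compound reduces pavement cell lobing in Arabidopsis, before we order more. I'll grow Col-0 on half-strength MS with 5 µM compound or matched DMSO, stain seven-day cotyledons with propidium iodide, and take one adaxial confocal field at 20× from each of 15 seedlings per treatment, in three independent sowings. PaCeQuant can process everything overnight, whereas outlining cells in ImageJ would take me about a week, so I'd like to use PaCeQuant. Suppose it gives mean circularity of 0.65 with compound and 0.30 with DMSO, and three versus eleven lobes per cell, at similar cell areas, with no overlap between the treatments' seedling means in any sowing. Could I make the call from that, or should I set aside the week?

What would justify the week is a way for PaCeQuant to manufacture that difference, so the first thing to consider is whether your images ask anything unusual of it. It was built for confocal images of Arabidopsis pavement cells with fluorescent outlines, which is what you will give it. A typical 20× image resolves the lobes of seven-day cotyledons adequately. It might miss very shallow ones, but if the compound makes lobes too shallow to count, your answer is still yes.

Could the compound spoil the segmentation? Propidium iodide floods damaged cells, and patchy staining can cause cells to be merged or split. Cutting lobed cells into fragments would make them look rounder, but it would also make them smaller, while merging would make them larger. Your areas are similar, which argues against both. It also disposes of the main biological alternative, that treated cells are simply stunted and have not yet reached the size at which lobes become prominent. Likewise, an excess of small stomatal lineage cells sufficient to double mean circularity should have pulled the mean area down.

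Sampling deserves a thought, because shape varies across a cotyledon and large cells are more often cut off at the image edge. But you sample both treatments the same way, and chance field placement would hardly separate 15 seedlings from 15 others completely, three times over. You are also comparing seedling means, so the result does not depend on treating neighboring cells as independent.

That leaves disagreement between software and a person over what counts as a lobe. This could matter for a difference of one or two, but three versus eleven is obvious by eye, and circularity supports it without relying on lobe detection at all. Hand tracing might shift the values a little, with no realistic prospect of changing the verdict.

So yes, on those results I would be very confident that the compound reduces lobing at 5 µM. Run PaCeQuant overnight, skip the week of tracing, and order more.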